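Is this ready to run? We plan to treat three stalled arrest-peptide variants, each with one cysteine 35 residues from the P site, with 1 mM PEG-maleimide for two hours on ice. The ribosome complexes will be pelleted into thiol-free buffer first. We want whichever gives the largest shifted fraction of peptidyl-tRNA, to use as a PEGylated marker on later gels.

The usual worry is reducing agent consuming the maleimide, but your buffer exchange deals with that.

I did pause at ranking different constructs on one raw number. That misleads when the number stands in for a hidden property while something else also moves it. With these chains, labelling outside the tunnel levels off at a height peculiar to each construct, so an extended chain can label poorly and be mistaken for a compact one.

That error requires an inference about shape, though, and you are making a gel marker. The labelled fraction is itself what you want, whatever determines it. Go ahead with the single position: quench, precipitate the peptidyl-tRNA, calculate shifted/(shifted + unshifted) after subtracting background, and take the highest.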